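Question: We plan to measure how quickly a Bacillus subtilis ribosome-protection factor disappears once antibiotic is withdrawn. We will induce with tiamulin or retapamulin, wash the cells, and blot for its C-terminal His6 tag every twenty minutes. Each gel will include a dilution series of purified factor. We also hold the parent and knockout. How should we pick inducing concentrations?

Best answer: Most people would worry about saturating the blot, but your standards will reveal that. I would ask instead whether the modified protein can represent the native one. Anything attached to a molecule can change its encounters with partners. A motor protein trailing DNA shows longer runs despite negligible drag, probably because it lingers and rebinds its track.

Your attachment sits at an end that contacts the ribosome, and may hinder it there. It can leave tiamulin resistance untouched yet lower retapamulin resistance eightfold, a difference nobody has explained. With the parent's doses, you could end up timing recovery from growth arrest.

Determine minimum inhibitory concentrations for all three strains side by side on both drugs. A weakened strain can still report expression if it remains far more resistant than the knockout. Work downward from the tagged strain's own values, and choose for each drug a dose that gives a clear band without slowing growth.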